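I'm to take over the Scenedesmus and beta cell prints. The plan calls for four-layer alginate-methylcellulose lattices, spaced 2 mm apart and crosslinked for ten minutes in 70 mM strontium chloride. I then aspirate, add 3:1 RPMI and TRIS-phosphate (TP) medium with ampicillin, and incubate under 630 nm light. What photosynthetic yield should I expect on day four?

Reading this as the cells would experience it, I see nothing between the fabrication bath and a medium made mainly for someone else. An agreeable ingredient list says little about whether cells survive arriving that way, and neither does their appearance that afternoon, since death can lag.

For Scenedesmus going from strontium into RPMI-based medium, this is a known way to lose the culture. I should expect a very low yield, perhaps none, which I could easily have blamed on the lamp.

Five minutes in TP first prevents the loss, though no one knows why, and a quick dip is a poor substitute. With the soak, I can hope for roughly 0.4, like algae kept in TP, allowing four to seven days to get there. I'll amend the plan: aspirate the strontium, immediately cover the lattices with ammonium-free, nitrate-based TP, wait five timed minutes, then add the blend in its place.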